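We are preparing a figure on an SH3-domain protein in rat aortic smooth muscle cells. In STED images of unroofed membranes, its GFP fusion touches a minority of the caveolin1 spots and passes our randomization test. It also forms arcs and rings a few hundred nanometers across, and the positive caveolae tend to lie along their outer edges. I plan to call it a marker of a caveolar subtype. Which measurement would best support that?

Those rings could be the rims of clathrin coats, which caveolae often flank. Rim protein can overlap roughly 20% of caveolae, matching a real subtype marker, and neither randomization nor a membrane control would expose it.

Costain clathrin in a third channel. For each caveola, record whether your protein lies within about 75 nm of its center, then examine caveolae more than 100–150 nm from any clathrin edge. Test other distances, as this range is only a reasoned estimate. Claim caveolar localization only if those isolated caveolae retain signal above chance.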